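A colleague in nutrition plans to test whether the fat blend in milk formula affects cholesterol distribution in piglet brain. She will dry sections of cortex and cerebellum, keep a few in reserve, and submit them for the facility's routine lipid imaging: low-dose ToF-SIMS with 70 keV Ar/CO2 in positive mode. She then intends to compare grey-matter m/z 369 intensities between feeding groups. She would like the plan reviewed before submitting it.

Ask the facility for water clusters in place of Ar/CO2, and use a reserve section to confirm the choice. The polarity, the target ion and the drying can stay as planned.

Her comparison rests entirely on grey matter, where the routine beam does badly in dried mouse brain. At low dose in positive mode, it leaves cerebellar grey matter with hardly any cholesterol signal. It also falls below 40 keV C60 at m/z 369 in both grey and white matter, even though it causes less fragmentation. Should piglet tissue respond similarly, two diets could look alike simply because neither gives enough signal.

C60 is an unreliable substitute. It reveals grey matter in some laboratories and almost fails to in others, and whether beam energy explains this is unsettled. Water clusters give clear cholesterol images of both tissues, with a contrast closer to the real concentration ratio.

The revised submission should specify the following.

1. The operator should prepare a 70 keV beam of CO2-doped water clusters, each of about 20,000 molecules, for a dose of about 1e12 ions/cm².
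2. Because the beam ranking comes from mice, a reserve piglet section should go in first. Several fresh cortical areas should be imaged with water, and the areas beside them with Ar/CO2, at matching dose in positive mode.
3. She should compare the cholesterol yields with their scatter from area to area. An excess for water that lies well outside that scatter means the routine method under-detects cholesterol in her grey matter.
4. All feeding groups should then be acquired under the same water conditions and compared region by region as relative intensities.

The first of these matters most, since later statistics cannot recover signal that was never collected. With the beam changed, she should go ahead and submit.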